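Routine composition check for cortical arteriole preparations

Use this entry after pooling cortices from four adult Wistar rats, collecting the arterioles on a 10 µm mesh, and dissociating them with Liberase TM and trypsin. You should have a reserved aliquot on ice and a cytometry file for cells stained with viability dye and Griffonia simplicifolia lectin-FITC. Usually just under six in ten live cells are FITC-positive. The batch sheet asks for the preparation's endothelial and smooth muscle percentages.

1. Enter FITC-positive cells as presumptive smooth muscle. This mouse brain endothelial marker labels muscle in these rat digests and leaves endothelium unstained.
2. Co-stain the reserve with lectin and anti-CD31-PE, because outcomes vary between labs. If many cells take both, do not rely on lectin alone.
3. Add anti-CD11b in another channel to exclude myeloid cells.
4. Record lectin-only cells and CD31-positive cells as percentages of live singlets, since these estimate muscle and endothelium respectively.
5. Confirm Acta2 and Myh11 enrichment after sorting, because binding alone does not prove identity.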